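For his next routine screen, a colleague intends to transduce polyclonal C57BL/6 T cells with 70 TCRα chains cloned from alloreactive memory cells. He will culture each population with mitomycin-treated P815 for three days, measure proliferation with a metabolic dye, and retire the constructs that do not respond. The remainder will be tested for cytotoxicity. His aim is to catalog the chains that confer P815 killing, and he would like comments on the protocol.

The protocol needs one major change. As written, it will retire about half of the chains he is looking for, and the final cytotoxicity test cannot repair that loss because it never sees them. These killers are negative against P815 in the metabolic assay but positive against splenocytes of its haplotype. Weak costimulation by the tumor is one possible reason, though nobody has confirmed it, and the fix does not depend on knowing the cause.

I recommend the following procedure.

1. Add a splenocyte arm. Expose H-2d splenocytes, such as DBA/2, to 25 µg/mL mitomycin C for 45 minutes at 37°C. Wash them and seed 300,000 per round-bottom well with 100,000 transduced T cells. Include syngeneic splenocytes as a background.
2. Retain the tumor arm, because a killer can also be negative on splenocytes. Expose P815 to 50 µg/mL mitomycin C for 60 minutes at 37°C. Wash and seed 50,000 per flat-bottom well with 100,000 T cells, including wells of T cells alone.
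3. Put untransduced and vector-only cells through both arms. Incubate everything in 200 µL for 72 hours and read proliferation.
4. Carry forward each chain that, in at least one arm, significantly exceeds its own unstimulated or syngeneic background and the allogeneic responses of both control populations.
5. Mix 600,000 T cells with 300,000 untreated fluorescent P815 cells in 2 mL. After 24 hours, count dead targets using 75 µM propidium iodide. Test the control populations and a syngeneic tumor in the same way.

Chains that fail both arms may still kill, so he should record them as untested for killing. The second arm doubles the screening work, which a catalog justifies. He should run both and enter every chain that kills P815 above the controls and spares the syngeneic tumor.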